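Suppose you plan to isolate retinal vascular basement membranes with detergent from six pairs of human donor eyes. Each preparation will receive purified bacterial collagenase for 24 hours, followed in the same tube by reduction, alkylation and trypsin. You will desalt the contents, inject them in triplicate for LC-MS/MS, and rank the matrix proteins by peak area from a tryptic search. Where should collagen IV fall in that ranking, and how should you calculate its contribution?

The telling detail is that everything stays in one tube, so whatever collagenase releases goes on to trypsin.

Start with what the enzyme does. It cuts the triple helix into fragments, most of which a tryptic search misses. It spares the non-collagenous domains, which yield searchable tryptic peptides. Collagen IV's measured area is the sum over whichever of its peptides are identified.

Next, define the share. Let C be the summed area of all collagen IV chains, and M the summed area of all other matrix proteins. Then share = C / (C + M). Leave cellular proteins out, because their contribution varies.

The tempting inference is that missing the helix makes C negligible. That does not follow, because C also depends on how much protein was present and how strongly the remaining peptides respond. In these membranes, collagen IV remains a leading component, though not necessarily the first. Its chains can give roughly an eighth to a fifth of matrix signal.

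The formula cannot tell us why. Peptides from its non-collagenous NC1 domains might be especially intense, or most of the potential signal might be lost from a very abundant protein. Either way, the share may understate collagen content.

Now consider the chain ratio. The α1 signal is about twice that of α2 in this material. If both chains retain the same fraction f of their signal, then 2f / f is still 2, so the ratio cannot demonstrate good recovery.

Finally, put this into practice. Confirm by centrifugation and microscopy that nothing insoluble remains, desalt the whole digest, and establish your share and ratio in pilot replicates. If abundance matters to your conclusion, repeat one search with relaxed specificity plus hydroxyproline. If the share rises substantially, try that search or NC1 peptide standards. For your ranking, keep the tryptic search and expect collagen IV near the top.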